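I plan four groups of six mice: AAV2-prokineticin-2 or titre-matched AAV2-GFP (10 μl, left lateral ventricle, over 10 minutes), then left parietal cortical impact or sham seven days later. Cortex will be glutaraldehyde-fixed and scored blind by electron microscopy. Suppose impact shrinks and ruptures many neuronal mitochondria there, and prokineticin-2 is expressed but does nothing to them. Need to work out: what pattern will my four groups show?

The step I would examine first is the injection, because 10 μl is a lot for a mouse and could conceivably injure neurons before any impact. Total cerebrospinal fluid is roughly 35–40 μl, produced at about 0.3 μl per minute. You are adding around a quarter of that volume at three times the production rate, so some transient pressure rise, ventricular stretching and reflux are likely. However, the fluid turns over in roughly two hours, and you wait about 170 hours before impact. The excess volume will be long gone, and mild, reversible mitochondrial changes should have settled.

Lasting damage should be largely confined to a needle track roughly half a millimetre wide, whereas an impact affects several millimetres of cortex. AAV2 causes relatively little inflammation and, from the ventricle, mostly reaches nearby tissue. To obscure your result, the injection would have to leave a substantial fraction of parietal mitochondria shrunken or ruptured a week later, which is unlikely if you sample away from the track. All four groups also receive the same volume and titre, so any small background is shared.

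AAV2 expression may still be rising at seven days, which could make a real protective effect easy to miss. It cannot change this prediction, though, since you are supposing that the protein is expressed and does nothing to these mitochondria.

You should therefore see two low groups and two high groups. GFP-sham and prokineticin-2-sham mice will have mostly normal mitochondria, with intact membranes and cristae and only occasional abnormal profiles. GFP-impact and prokineticin-2-impact mice will both have many shrunken, ruptured mitochondria, to about the same degree. That is a clear effect of injury, with no effect of vector and no interaction between them.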